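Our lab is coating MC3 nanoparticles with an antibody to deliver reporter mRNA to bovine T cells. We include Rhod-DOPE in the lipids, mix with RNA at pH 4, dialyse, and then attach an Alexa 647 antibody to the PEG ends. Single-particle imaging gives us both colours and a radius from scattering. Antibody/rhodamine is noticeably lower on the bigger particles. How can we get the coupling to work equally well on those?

Your coupling may already be even. Antibody/rhodamine measures coverage only if rhodamine is proportional to surface area, and in particles made your way you should expect it to be proportional to volume. The likely reason is that positively charged MC3 gathers the negatively charged dye into the core during assembly, as it does the mRNA.

An evenly distributed antibody rises as r², while the dye rises as r³. Their ratio then halves whenever radius doubles, with no fault in the chemistry. By contrast, mRNA/rhodamine would be almost constant.

Correct both channels for field decay if you use evanescent illumination. Then fit each log intensity against log scattering radius. Slopes of roughly 2 for antibody and 3 for rhodamine mean that coverage is uniform. Report it as antibody signal divided by 4πr².

For future batches, normalize to a dye-labelled PEG-lipid, and confirm that its slope is near 2. Do run these fits, because the dye's interior location is deduced from scaling in a small range of MC3 formulations. Revisit the coupling only if the antibody slope falls clearly below 2.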